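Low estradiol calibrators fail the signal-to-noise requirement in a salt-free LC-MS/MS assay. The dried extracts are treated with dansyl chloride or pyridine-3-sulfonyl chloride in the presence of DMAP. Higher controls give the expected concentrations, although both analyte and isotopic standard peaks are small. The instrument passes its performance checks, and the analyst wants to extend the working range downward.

Small peaks with correct concentrations arise when analyte and internal standard lose signal together, leaving their ratio intact. Here the likely cause is weak sulfonylation with DMAP. Relative to carbonate buffer, expect about two-thirds of the dansyl product and under half of the pyridine-3-sulfonyl product. DMAP's usefulness with an activated aryl fluoride does not predict its performance with these reagents.

Replace it with quinuclidine free base in acetonitrile. Add enough to take up the HCl formed, with one further equivalent for a hydrochloride reagent. Heat for 15 minutes at 60 °C initially, then adjust time and base concentration in replicate spiked extracts until the response stops rising.

This remedy has had little independent confirmation, so verify it against the same amount of estradiol derivatized in carbonate, with identical desalting. Using absolute areas, 100 × (quinuclidine product area)/(carbonate product area) should approach 100%.

If peaks remain weak, look for ion suppression by injecting a reaction blank during post-column infusion of the derivative. Route the early-eluting base to waste, and measure the quantification limit again in matrix.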